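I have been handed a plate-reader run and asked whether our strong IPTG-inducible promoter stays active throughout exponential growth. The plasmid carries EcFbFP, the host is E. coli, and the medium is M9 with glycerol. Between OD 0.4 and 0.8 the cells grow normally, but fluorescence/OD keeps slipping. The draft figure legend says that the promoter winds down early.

I can't approve that legend yet. This is the combination in which EcFbFP can fade per cell with no change at the promoter. Protein breakdown explains part of it, and running short of flavin mononucleotide might explain more. Healthy growth doesn't clear the reporter.

My priority is two matched constructs, one with iLOV as the replacement and one with YFP as the reference. I'll grow them beside the original in aerated M9 glycerol at several IPTG levels from 0.01 to 10 mM. I need nonexpressing cells too, since iLOV is dim.

After subtracting their fluorescence/OD to get c, I'll fit ln(c) and ln(OD) against time in each exponential window, giving slopes s and μ. An s near zero means steady state, near −μ means no net production, and anything steeper requires loss beyond dilution.

The legend survives only if YFP falls too. Otherwise, I'll blot equal biomass from three exponential time points. Weakening bands would suggest degradation or reduced synthesis, while steady bands would suggest incomplete flavin loading. The evidence for this drift is narrow, so our own comparison has to decide.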